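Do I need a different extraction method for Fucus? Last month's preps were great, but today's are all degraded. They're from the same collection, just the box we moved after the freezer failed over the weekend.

No, your method is very likely fine. The tissue probably thawed during the freezer failure, letting RNases from ice-damaged cells reach the RNA. Refreezing can't undo that, and neither can a different extraction.

To confirm it, extract a piece from the moved box alongside fresh Fucus, or some that stayed frozen elsewhere, using the same reagents. Run both on a gel with a good RNA sample from last month, provided that it escaped the thaw. If only the moved tissue gives a smear, the box is the problem. If the control tissue also degrades, replace your water and buffers and add fresh reducing agent, especially if any reagents shared that freezer. If even the old RNA smears, check the gel tank and running buffer first.

If the box is to blame, recollecting is the best fix. Blot the tips, snap-freeze them in liquid nitrogen and split them between two −80 °C freezers.

For irreplaceable samples, test a few from the middle of the box, which will have stayed cold longest. Partly degraded RNA can still work for qPCR with random priming and amplicons of about 70 to 120 bp, or for sequencing with suitable rRNA depletion. Label everything that thawed, because comparing it with intact samples can create false expression differences. The remainder may still be fine for DNA work.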